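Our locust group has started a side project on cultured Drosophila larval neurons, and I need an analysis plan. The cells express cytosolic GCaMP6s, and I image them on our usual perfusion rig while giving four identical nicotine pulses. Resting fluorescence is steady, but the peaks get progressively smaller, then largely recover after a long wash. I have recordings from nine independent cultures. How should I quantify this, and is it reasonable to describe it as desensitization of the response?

Traces like these arise when nicotine opens receptors, calcium enters and the sensor brightens, with repeated exposure temporarily reducing the cell's response. A similar decline can be artificial in cultured migratory locust neurons loaded with AM dyes, because those cells sequester and expel several such indicators. There, one would start with Cal-520 AM and verify it with an ionophore. Your fly neurons make their own protein sensor, so there is no loaded dye to lose, and the standard analysis is appropriate.

Outline each soma, remove background and compute ΔF/F = (F − F₀)/F₀, with F₀ averaged before the first pulse. Take each peak relative to its immediate prestimulus level and divide by the first response. Plot these fractions against pulse number, and show the response after the long wash on the same scale. Average within cultures, treating the nine cultures as your replicates.

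You can describe the result as reversible desensitization of the calcium response. Assigning it specifically to the receptors would take current recordings, since calcium channels also shape the signal.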